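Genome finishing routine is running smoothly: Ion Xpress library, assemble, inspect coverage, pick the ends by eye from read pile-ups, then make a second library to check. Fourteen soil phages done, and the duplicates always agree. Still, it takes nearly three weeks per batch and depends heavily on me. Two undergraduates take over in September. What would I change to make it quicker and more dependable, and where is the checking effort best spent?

Drop the routine second library, script the end calling, and spend the checking effort on the phage DNA itself. Your duplicates show that the process is reproducible, but both libraries share the same shearing, end repair and homopolymer errors, so they can agree and still be wrong. If terminal DNA is underrepresented, the pile-up and coverage step move inward together. With Ion Xpress, a sharp peak at a terminal repeat can sit roughly 75 bases inside the true end, even when the other end is exact. How often is uncertain, so check rather than apply a correction.

Have one script subsample to about 100x, assemble with SPAdes in Ion Torrent mode, map all reads back without duplicate removal, and run PhageTerm alongside a plot of read starts by strand. Enzymatic shearing can produce misleading peaks, so test it on your fourteen genomes and set pass criteria from those with confirmed ends.

Then confirm each call according to its type. For fixed ends, use two outward Sanger reads on genomic DNA, with primers 150 to 250 bases inside the ends, reading well past each prediction. From inside a repeat, the end is where the signal roughly halves, just before an extra untemplated A. For cohesive ends, also sequence across the ligated junction, since end repair removes 3′ overhangs from libraries. A digest heated to 75 to 80 °C for ten minutes, then cooled quickly or slowly, is a cheap cos screen. For headful packaging, look for a submolar pac fragment, and accept that permuted genomes have no single pair of ends. For your earlier calls, start by checking one of each type. Label unchecked ends as approximate and their repeat lengths as likely minimums.

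The other place worth your effort is homopolymer indels. Annotate with Pharokka, compare split or truncated genes with relatives, and Sanger sequence suspicious sites, remembering that the tail assembly chaperone often has a real programmed frameshift. If there are more than a handful per genome, outsourced Illumina reads are usually cheaper. Reserve repeat libraries for low coverage or suspected mix-ups.

Before September, write a short checklist and set aside three old datasets with confirmed ends for the students to finish blind. Have them call new genomes independently and bring you only disagreements and failed checks. Matching a digest of each stock to its predicted pattern will catch tube swaps, and ordering primers on assembly day should help bring a batch under two weeks.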